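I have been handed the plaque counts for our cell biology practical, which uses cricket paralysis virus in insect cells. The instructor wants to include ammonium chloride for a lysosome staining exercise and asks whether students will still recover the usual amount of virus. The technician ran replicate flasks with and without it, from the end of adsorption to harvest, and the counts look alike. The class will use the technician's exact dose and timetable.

Most people would simply compare the final titers. Is there any reason I shouldn't? I would hesitate if I were claiming that the virus can do without acidic compartments, since a drug that seems harmless when present throughout can cut yield when first given during exponential growth. That claim would need several starting times.

But the students will repeat the very schedule that was tested, and yield on that schedule is the whole question. I'll average log10(treated/control) across replicates, check that its confidence interval excludes any loss large enough to spoil the practical, and answer the instructor.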